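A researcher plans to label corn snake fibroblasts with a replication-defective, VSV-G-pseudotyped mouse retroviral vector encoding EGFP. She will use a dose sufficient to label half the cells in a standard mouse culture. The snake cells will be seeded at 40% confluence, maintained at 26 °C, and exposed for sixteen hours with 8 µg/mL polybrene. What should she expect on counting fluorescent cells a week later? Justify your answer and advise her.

The dose is calibrated in one environment and spent in another. Where a reagent acts through enzymes, its potency depends on the conditions, and an equal quantity may accomplish much less in the cold.

Here the calibration refers to mouse cells at 37 °C, while the infection will run eleven degrees lower. She should suspect that well under half will fluoresce, and she could mistake the whole shortfall for a species barrier. Such vectors transduce loggerhead turtle fibroblasts poorly at 26 °C, probably because enzymes such as integrase need mammalian temperatures. The size of any loss in snake cells is unknown.

She should treat infection temperature as a separate choice from growth temperature. Turtle fibroblasts tolerate 12–20 hours at 37 °C and transduce much better for it, but tolerance in snakes must be checked. She should expose replicate wells at 26, 30 and 37 °C with identical batch, dose and timing, then return all to 26 °C. Vector-free wells with and without polybrene at each temperature should distinguish heat injury from reagent toxicity. She should adopt the condition yielding the most fluorescent cells that resume dividing, shortening the exposure or using 30 °C if full warming does harm.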